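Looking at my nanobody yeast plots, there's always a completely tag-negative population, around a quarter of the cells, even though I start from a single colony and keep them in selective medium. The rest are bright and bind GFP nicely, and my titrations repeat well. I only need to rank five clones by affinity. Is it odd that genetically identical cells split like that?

No, that is normal for yeast display, and a quarter is well within the usual range. With bright positives and repeatable titrations, there is nothing to fix.

The cells are less identical than their origin suggests. Display plasmids are occasionally lost at division, and cells without one linger in selective medium, even dividing a few times on inherited supplies. Others retain the plasmid but induce poorly, or are young daughters that haven't yet built up surface protein. Restreaking will give you the same split again.

For ranking, gate on single cells and then on the tag-positive population, ideally using the C-terminal tag. Plot median GFP signal in that gate against concentration, and fit a one-site binding curve with background and plateau free for each clone. Compare the fitted Kd values, since raw brightness also reflects display level. The negative cells are a handy internal check for nonspecific binding.

I would run all five side by side, with 10 to 12 threefold dilutions spanning the expected Kd and a no-GFP sample, on three independent inductions. Keep GFP in at least tenfold molar excess over displayed nanobody. At roughly 50,000 copies per cell, 100,000 cells need about 1 mL at 100 pM, so use larger volumes or fewer cells at the low end. Check that doubling the incubation time doesn't shift the curve, because tight binders can take many hours to equilibrate.

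Treat Kd values within about twofold as ties unless the replicates clearly separate them. If several clones are too tight to distinguish, compare off-rates by saturating with GFP, washing and following signal loss in excess nonfluorescent competitor.

The negative fraction only deserves attention if it climbs well past half, in which case start a fresh culture and induce it in log phase.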